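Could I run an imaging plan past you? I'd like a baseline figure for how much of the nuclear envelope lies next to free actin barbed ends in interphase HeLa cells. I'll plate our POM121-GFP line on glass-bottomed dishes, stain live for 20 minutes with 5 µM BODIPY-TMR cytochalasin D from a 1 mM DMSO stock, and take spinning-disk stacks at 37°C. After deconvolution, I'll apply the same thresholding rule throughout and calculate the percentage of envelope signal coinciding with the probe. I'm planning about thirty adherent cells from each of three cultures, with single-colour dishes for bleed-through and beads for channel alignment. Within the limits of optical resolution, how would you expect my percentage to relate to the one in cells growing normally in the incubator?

I wouldn't expect it to be a reliable baseline. You would be measuring cells treated with an actin inhibitor, and I couldn't confidently say whether the figure would come out high or low.

The probe finds barbed ends because cytochalasin D binds and caps them, so the ends you see have stopped behaving as free ends. Might the dose be low enough to get away with? The parent drug disturbs actin at a few tenths of a micromolar and acts within minutes. The dye may weaken it, but even a tenfold loss of potency would leave 5 µM in the active range, and 20 minutes allows many rounds of turnover in dynamic actin networks. I'd expect some loss of stress fibres, actin gathering into foci, and possibly cell retraction.

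Thinking about direction, broken filaments and foci collecting near the nucleus could raise the overlap, as could rounding that brings the cortex closer to the envelope. Loss of perinuclear filaments could lower it. The nucleus may also change shape as tension relaxes, which alters your denominator. Your beads and single-colour dishes take care of the optics, but every cell gets the drug, so three cultures could agree nicely on the same altered value.

For the baseline, I'd briefly permeabilise untreated cells with saponin in a cytoskeleton-preserving buffer containing red-labelled actin monomers, allow roughly a minute for incorporation, and fix. That marks ends available for elongation with much less time for rearrangement, although it is still an approximation. A control with cytochalasin D added during labelling should suppress the signal.

If live imaging is essential, first titrate the probe well down while watching a weakly expressed F-actin reporter in a separate channel, alongside a matched DMSO control. I'd only trust a dose and time at which actin organisation and nuclear shape stay unchanged and the overlap is stable.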